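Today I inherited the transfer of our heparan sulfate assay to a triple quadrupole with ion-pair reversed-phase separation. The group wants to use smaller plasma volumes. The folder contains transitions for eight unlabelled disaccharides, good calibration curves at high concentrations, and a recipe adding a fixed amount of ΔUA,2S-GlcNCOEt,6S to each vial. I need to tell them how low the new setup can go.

The internal standard is only 14 Da heavier than ΔUA,2S-GlcNAc,6S, and its amount won't fall with plasma volume. If it carries any of that analyte, a more sensitive detector will amplify the impurity too. Simply tuning for the fragile trisulfated species would miss this floor. I have no evidence yet for this lot on this instrument, so I need blanks.

I'll queue solvent and replicate spike-only injections ahead of the calibrants, monitoring every transition. Then I'll halve and double the spike to see whether any background follows. A peak with the authentic analyte's retention and ion ratios would send me towards less spike or a different lot. One at the internal standard's retention would make me revisit isolation, transitions and separation.

After settling on the smallest spike with precise areas, I'll fit the analyte-to-standard area ratio against amount. My estimated quantification limit will be ten times the standard deviation of the spiked-blank ratios, divided by the slope. I'll verify it with low replicates before promising a plasma volume.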